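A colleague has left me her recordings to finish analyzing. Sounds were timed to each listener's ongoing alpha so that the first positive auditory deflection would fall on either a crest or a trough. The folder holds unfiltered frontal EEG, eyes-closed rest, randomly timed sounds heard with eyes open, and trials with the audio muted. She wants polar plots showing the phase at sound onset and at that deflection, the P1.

What I must settle first is which samples may contribute to each angle. A zero-phase alpha filter reaches about 200 ms ahead, so at P1 it already includes the larger responses that follow. Its output is a vector sum of rhythm and response. Where they agree, the angle barely moves. Where they oppose, the sum shrinks with its angle intact, then swings once the response takes over. I could therefore get a perfect onset plot and two nearly overlapping P1 clusters, and wrongly blame her targeting.

I'll use only samples up to the time I'm plotting.

First I need each listener's alpha frequency f from the resting spectrum, with the 1/f trend removed, and P1 latency L, in seconds, from the randomly timed sounds. Taking crests as 0°, her onset targets should equal (desired P1 phase − 360° × f × L) modulo 360°.

Next comes the endpoint-corrected Hilbert transform, on one raw window ending at onset and another ending at L. I take the Fourier transform, set negative frequencies to zero and double positive ones. I multiply by the complex response of a causal 0.75f to 1.25f band-pass, transform back, and keep the angle of the last point.

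To score targeting, I'll average exp(i × (measured − target)) at onset, in radians. An angle around 10° and a length around 0.9 would mean low bias and good consistency, though I'd be flattering the rig if it triggered with this same algorithm. The P1 plots get the causal angles, which I expect to point in nearly opposite directions.

I have no ground truth for leakage versus resetting. I'll overlay both estimators over time, looking for a dip and swing, most likely in the trough condition. I'll also run both on muted trials with the average random-phase response added, to see whether convergence appears without any reset. My caption must say that the lagging causal estimate mainly shows where alpha was already going.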